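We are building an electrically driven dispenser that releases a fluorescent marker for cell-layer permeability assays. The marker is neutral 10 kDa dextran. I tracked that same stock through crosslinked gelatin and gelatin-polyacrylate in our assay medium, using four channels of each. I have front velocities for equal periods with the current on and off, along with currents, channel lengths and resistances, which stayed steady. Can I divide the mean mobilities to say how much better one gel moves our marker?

Your tracer is the very molecule you will dispense, so yes, the simple ratio answers your question.

Trouble arises when a tracer stands in for cargo of a different size. Larger dextrans can slow down in dilute crosslinked gelatin and speed up when polyacrylate is present, shifting the ratio between gels severalfold. You are making no such substitution, and you have already used the working medium. A size series would add nothing to this decision.

For each channel, find the field from current, resistance and length as E = IR/L. Then calculate μ = (v_on − v_off)/E. Average the four values for each gel, divide the blend's mean by the gelatin mean, and give a confidence interval based on the variation among channels. The steady resistances give no reason to suspect polymer loss.

Report the result as the mobility ratio for 10 kDa dextran in assay medium. Findings on size effects vary among laboratories, so if you ever change markers, check by running the new one in both gels.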